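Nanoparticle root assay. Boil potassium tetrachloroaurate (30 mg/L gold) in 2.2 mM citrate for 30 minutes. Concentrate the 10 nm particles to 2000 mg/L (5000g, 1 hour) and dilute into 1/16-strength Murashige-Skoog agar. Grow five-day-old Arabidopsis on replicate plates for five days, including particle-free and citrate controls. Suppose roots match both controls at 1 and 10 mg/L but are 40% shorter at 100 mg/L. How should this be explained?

Let's start with what an agar root assay was built for: soluble chemicals. It assumes that the substance we name is the one acting, and that it stays evenly available in the gel. A colloid needs checking on both counts.

Could leftover gold ions be responsible? Dissolved gold is toxic to roots, and the citrate control wouldn't reveal it. But spinning concentrates the particles while leaving dissolved species at their original concentration. Going from 2000 to 100 mg/L then dilutes that liquor twentyfold. Even if we pretend all the original 30 mg/L remained dissolved, the plates would receive only 1.5 mg/L, about 8 µM. That might matter, but it would require the synthesis to have essentially failed. We have roughly a fourteenfold molar excess of citrate and 30 minutes of boiling, so reduction should be nearly complete. Allowing a rough 1% residue gives 0.015 mg/L, under 0.1 µM, which is very unlikely to shorten roots by 40%. Metallic gold also dissolves negligibly under these conditions, unlike silver or zinc oxide.

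Do the particles stay dispersed? Salts can aggregate citrate-coated gold, but at 1/16 strength we have only a few millimolar ionic strength and roughly 0.3 mM calcium plus magnesium. That makes wholesale aggregation unlikely, and we would see it as a shift from red to blue. Some clustering, along with restricted movement through agar, would alter the dose reaching the root without creating a different toxicant.

So we should explain the result as inhibition of root growth by the gold particles at a nominal 100 mg/L, with no detectable effect at 1 or 10 mg/L. Citrate is covered by its control, and ion carryover is too small to be a plausible cause. The assay doesn't tell us whether the particles enter the root or act at its surface.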